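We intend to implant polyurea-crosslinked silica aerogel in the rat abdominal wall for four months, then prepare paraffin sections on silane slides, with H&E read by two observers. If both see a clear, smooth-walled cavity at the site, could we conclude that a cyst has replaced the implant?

You would be interpreting an absence after several washes. Anything held loosely can leave with the liquid, and its departure then looks like destruction. Enzymes weakly crosslinked on zeolite can leach off, for instance, so that the particles lose activity although the enzyme still works.

Your cavity could equally be the place where intact aerogel sat until staining, and both observers would be misled alike.

This material survives sectioning but readily detaches early in staining from silane, poly-L-lysine and Superfrost slides, so a cavity would not establish a cyst. Record the implant's condition at retrieval, and use egg albumin-coated glass, which on limited evidence retains it through H&E and coverslipping. Check a trial section before dewaxing and again when finished. Aerogel present only at the first check was lost from the slide.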